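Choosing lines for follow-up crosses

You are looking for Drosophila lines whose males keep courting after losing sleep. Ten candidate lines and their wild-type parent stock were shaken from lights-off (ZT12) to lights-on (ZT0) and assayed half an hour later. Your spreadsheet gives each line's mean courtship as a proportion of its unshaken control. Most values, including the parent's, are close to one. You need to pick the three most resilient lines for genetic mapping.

Ratios near one arise because a single 12-hour night of shaking barely changes morning courtship, even in ordinary males. With no deficit in the parent, the candidates have had little to resist, and the top three may differ only by noise. Courtship does fall when the 12 hours run from ZT16 to ZT4, and it falls severely after 16 hours. Postpone the crosses and proceed as follows.

1. Establish a deficit in the parent. Shake from ZT12 to ZT4 for 15 seconds each minute, wait about 30 minutes, and film for 10 minutes. Start with 24 males per group, including undisturbed males tested at the same hour. This pilot matters because the schedule effects are known from just one strain, in small chambers with decapitated virgins.

2. Check whether physical stress explains the deficit. Multiply window length by the fraction spent shaking, then deliver that total in a shorter window with the same finish. Sixteen hours at 15 seconds per minute equals four hours of motion, as does ZT20-ZT4 at 30 seconds per minute. If the short-window males court much more, prolonged sleep loss is implicated. If both groups fail, you may be screening for tolerance of shaking. Avoid substituting a group shaken the previous day, since it can recover overnight.

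3. Retest the candidates under all three conditions. Divide each line's 16-hour mean by its own undisturbed mean, and compare that ratio, with its uncertainty, against the parent's.

4. Monitor siblings for lost sleep and rebound, using the same hours before deprivation as the baseline. A line that sleeps through the pulses can look resilient, and sleep loss alone does not prove high sleep need. Confirm that the males still walk.

5. Map lines that demonstrably lose sleep yet keep courting where the parent does not. Describe their resilience as applying to that schedule.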